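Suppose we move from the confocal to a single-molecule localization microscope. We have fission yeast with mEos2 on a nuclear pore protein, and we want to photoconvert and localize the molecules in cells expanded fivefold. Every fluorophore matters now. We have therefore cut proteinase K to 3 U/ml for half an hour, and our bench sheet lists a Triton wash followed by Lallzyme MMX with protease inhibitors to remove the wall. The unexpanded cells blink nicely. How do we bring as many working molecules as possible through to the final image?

Your instinct is to block every stray protease. But a fixed cell can only swell once enough of its protein network has been cut, whichever microscope is waiting for it. Lallzyme carries a weak protease, and at this proteinase K dose it seems to do a necessary share of that cutting. Inhibit it and you risk localizing molecules very precisely inside a small, warped cell.

So cross out the inhibitors, and save your fluorophores at two other points. First, drop that Triton wash. It costs signal itself, and it makes the wall digestion damaging, perhaps by exposing the tag. Second, put 0.05% fresh glutathione in the gel mix to mop up polymerization radicals. Adding more just softens the gel.

Then give your half hour of proteinase K at 37°C, making sure those 3 U/ml are activity you have measured on casein. Before a long acquisition, confirm in widefield that cells and nuclei are both about five times wider. This explanation rests on limited observations, and an inhibitor-treated aliquot will let you test it yourselves.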